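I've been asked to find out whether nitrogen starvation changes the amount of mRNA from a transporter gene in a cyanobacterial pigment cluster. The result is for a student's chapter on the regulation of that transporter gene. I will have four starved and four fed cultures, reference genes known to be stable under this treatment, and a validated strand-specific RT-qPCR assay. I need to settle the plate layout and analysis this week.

Do I need primers for the neighboring genes? I would if this transcript were standing in for the pigment pathway. I know that in one *Microcystis* strain, removing nitrogen sends RNA-seq counts for different microcystin genes in different directions while product per cell falls, so one gene can misrepresent its cluster.

But the chapter asks about the transporter gene itself. Whatever its neighbors do, its own mRNA level is the answer. The assay also distinguishes the strands, so I won't be counting antisense RNA as message. One target is enough.

I'll put all eight cultures on the same plate, with technical duplicates, no-template wells and controls lacking reverse transcriptase. For each culture, I'll subtract the mean reference quantification cycle from the target's to get ΔCq. The starved mean minus the fed mean gives ΔΔCq, and with efficiencies near 100%, the fold change is 2^(−ΔΔCq). The confidence interval will come from the variation among cultures.

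I'll go ahead with the existing assay and hand over the result as the change in that transporter's mRNA.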